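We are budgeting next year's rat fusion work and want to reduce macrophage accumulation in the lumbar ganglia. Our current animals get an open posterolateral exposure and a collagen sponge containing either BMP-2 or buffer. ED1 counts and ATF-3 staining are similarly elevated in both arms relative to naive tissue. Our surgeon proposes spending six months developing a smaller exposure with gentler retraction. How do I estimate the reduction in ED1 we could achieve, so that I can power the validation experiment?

**Best answer:** Run your present operation without a sponge before choosing a target reduction or committing those six months. Using the entire excess over naive as your target assumes that tissue handling caused all of it. Yet collagen wetted with buffer can attract macrophages into ganglia and nerves it probably does not contact, and your gentler procedure would still leave it there. Elevated ATF-3 offers no reassurance, because an operation can produce the same ATF-3 response without the sponge while accumulating fewer macrophages.

1. Randomize rats to operation only, buffer sponge or BMP-2 sponge, with matching exposure and retraction. Keep naive animals as the baseline.
2. Collect tissue near day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages.
3. Count ED1-positive cells per area in ganglion and spinal nerve. Bulk CD68 mRNA can miss a difference that counting detects.
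4. For each outcome, calculate operation only minus naive, buffer sponge minus operation only, and BMP-2 sponge minus buffer sponge. These estimate the contributions of surgery, implant and drug.
5. Read ATF-3 and ED1 separately. If the sponge adds cells without adding ATF-3, do not count on gentler handling to remove those cells.
6. Compare the macrophage time course with pain behavior and inflammatory gene expression. Cells arriving as pain resolves, without an inflammatory signature, may be doing resorption or repair, and reducing them may bring little benefit.

Power the validation on a plausible fraction of the **surgical contribution**, using the variability in your pilot. If you expect twice the reduction that is achievable, you will enroll only about a quarter of the animals you need.

Support for the sponge effect is limited and product-specific, so let your own estimate decide. If the implant contribution dominates, add a saline-soaked sponge to check the buffer's role before changing materials.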